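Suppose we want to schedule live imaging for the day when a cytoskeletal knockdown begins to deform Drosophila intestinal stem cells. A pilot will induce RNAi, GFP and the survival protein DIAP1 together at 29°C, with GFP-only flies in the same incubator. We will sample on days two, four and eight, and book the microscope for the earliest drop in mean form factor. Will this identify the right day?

Heat stress is an obvious concern, but both groups experience the same temperature. They may not share every trait that contributes to the score, however, and a shift in any such trait can imitate the event being timed. In visual search, distractible people seem better at learning to ignore distractions partly because they have more to suppress.

The corresponding trait here is cell area. DIAP1 can enlarge these cells on its own, by an unknown mechanism, and large cells of any genotype are more convoluted. Form factor could fall before the knockdown acts, prompting too early a booking.

Include DIAP1-only flies at every time point, and assess enlargement against them. Plot form factor against area, then compare gut medians using cells of similar size. Book the first day on which knockdown cells are more deformed than equally large DIAP1-only cells, provided that this holds across different size cutoffs.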